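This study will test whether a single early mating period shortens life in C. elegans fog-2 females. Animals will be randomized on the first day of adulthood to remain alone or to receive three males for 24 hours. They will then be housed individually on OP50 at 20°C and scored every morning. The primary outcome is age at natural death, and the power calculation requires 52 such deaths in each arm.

We will enroll 130 virgins and 130 successfully mated females, dividing 52 by the lower end of an assumed 40–45% retention. A standard hermaphrodite margin would leave both arms underpowered. Vulval rupture may exclude more than half of virgins, whereas wall desiccation should be negligible. Mated animals should rarely rupture, but internal hatching is expected to exclude roughly half despite the short exposure. Exclusions will be tabulated by arm and cause. Because evidence across laboratories is mixed, enrollment will be revised after a pilot scored until all animals have died.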